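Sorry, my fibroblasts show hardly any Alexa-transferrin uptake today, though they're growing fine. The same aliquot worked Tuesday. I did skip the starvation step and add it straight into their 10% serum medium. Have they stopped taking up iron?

Almost certainly not. Adding the probe straight into serum is the likely explanation, because serum contains unlabeled transferrin that competes for the receptor, and skipping starvation leaves the receptors occupied. Your cells are growing well and the aliquot worked on Tuesday, so there's little reason to suspect either.

Rinse twice with warm serum-free medium, then leave the cells in serum-free medium with 0.5% BSA for 30 to 60 minutes at 37°C. Add the transferrin in that same medium at Tuesday's concentration (25 µg/mL is typical) for 10 to 15 minutes. Move them onto ice, wash with cold PBS and fix promptly in 4% paraformaldehyde. Transferrin recycles out within minutes, so slow, warm washes cost you signal. If you have a spare well, you can repeat this today, and you should see bright puncta with a cluster near the nucleus.

If it's still dim, image Tuesday's slide, if you kept it, to check the microscope settings, then try a fresh aliquot on subconfluent cells, since crowded fibroblasts make fewer receptors.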